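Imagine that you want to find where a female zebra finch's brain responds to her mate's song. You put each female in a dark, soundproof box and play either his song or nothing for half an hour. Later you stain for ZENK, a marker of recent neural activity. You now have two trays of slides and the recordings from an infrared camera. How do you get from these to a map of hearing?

First, let measured stillness decide who counts. Score movements blind, fix a cutoff from resting controls before viewing slides, and compare only awake, quiet females below it in both groups. Song can make finches hop even in darkness, and hopping induces ZENK too, so comparing whole trays would put movement areas on your hearing map. Examine the hoppers separately. Budget to lose half your listeners or more, but check that thinly supported figure in a pilot. If a fraction p stays still, keeping n birds means testing about n/p.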